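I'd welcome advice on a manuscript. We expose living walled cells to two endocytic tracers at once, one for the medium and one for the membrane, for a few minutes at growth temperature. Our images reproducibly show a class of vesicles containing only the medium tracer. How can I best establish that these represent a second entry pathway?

First give chilled cells both tracers together on ice for roughly 45 minutes. This stalls internalisation while both cross the wall. With your present pulse, one may arrive late, making a single pathway look like two.

Rinse cold, warm up, and compare the share of fluid-labelled vesicles bearing membrane dye against your original protocol after identical chases. If the class largely disappears, treat it as a probable labelling or detection effect. If it survives, load longer until overlap plateaus and test detection limits. This approach is only lightly tested, so confirm that your cells recover from chilling.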